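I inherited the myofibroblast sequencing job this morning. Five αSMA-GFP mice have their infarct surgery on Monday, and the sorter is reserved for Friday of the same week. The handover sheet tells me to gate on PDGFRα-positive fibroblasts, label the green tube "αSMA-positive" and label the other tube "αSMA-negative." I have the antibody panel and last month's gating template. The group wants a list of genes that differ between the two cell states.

Friday is day 4, so I cannot trust that second label. Green cells should mostly contain αSMA, but only around a fifth of αSMA-containing cells will be green. The remainder would contaminate my comparator and flatten the differences. That estimate rests on little evidence, so I will co-stain a day 4 pilot and count the overlap both ways. If it holds, I need RNA-preserving fixation and an αSMA antibody sort, with green cells barred from the negatives. If the group can accept later biology, I could instead validate day 10 and sort live.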